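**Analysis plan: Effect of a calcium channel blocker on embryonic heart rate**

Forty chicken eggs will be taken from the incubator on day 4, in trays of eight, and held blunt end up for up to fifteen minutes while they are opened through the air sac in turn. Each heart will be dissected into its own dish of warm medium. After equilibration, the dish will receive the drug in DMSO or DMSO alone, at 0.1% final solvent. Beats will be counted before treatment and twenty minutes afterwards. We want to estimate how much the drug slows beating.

**Handling.** Time spent upright is a reported hazard when DMSO has been placed in the air sac of an early egg, probably because the embryo lies just below the concentrated solvent. In this design the eggs contain no DMSO while they wait. Solvent first reaches the tissue in the dish, already diluted, so the eggs will be held and opened in trays as usual.

**Allocation.** Hearts will be randomised to drug or vehicle in equal numbers within each tray. Those that fail to beat regularly after equilibration will be excluded before allocation. Dishes will be kept at 37.5°C, including during recording, because beating rate depends strongly on temperature. Counts will be made from coded videos.

**Estimation.** The individual heart is the experimental unit. We will regress the rate at twenty minutes on treatment, baseline rate and tray, and report the adjusted difference in beats per minute with a 95% confidence interval. Hearts that stop after treatment will be retained with a rate of zero and also listed by group.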